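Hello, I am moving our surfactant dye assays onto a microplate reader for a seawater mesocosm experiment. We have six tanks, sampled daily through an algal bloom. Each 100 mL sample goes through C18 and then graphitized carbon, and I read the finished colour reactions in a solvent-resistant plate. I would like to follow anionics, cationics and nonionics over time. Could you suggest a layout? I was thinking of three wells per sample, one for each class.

Plan six wells per sample, plus blanks: three assays for the C18 extract and three for the carbon extract. Three wells would mean merging eluates whose contents interfere. Anionics, mostly from C18, mask the cationics from carbon, while cationics raise cobalt thiocyanate readings for nonionics. A rise in anionics during the bloom could then look like a fall in cationics.

Convert each blank-corrected reading to a concentration, multiply by its extract volume, add the two amounts for each class, and divide by 100 mL. Masking in your tanks is untested, so check cationic spike recovery in both extracts.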